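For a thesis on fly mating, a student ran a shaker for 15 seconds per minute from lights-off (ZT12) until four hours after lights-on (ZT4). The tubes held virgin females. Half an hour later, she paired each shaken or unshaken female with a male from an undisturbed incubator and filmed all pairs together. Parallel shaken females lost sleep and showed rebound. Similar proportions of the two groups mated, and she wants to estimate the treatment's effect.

Each pair's outcome depends on the male's effort and the female's acceptance. When males are shaken, their effort depends on the schedule: ZT12-ZT0 largely spares it, ZT16-ZT4 reduces it, and 16 hours suppresses it strongly. An overnight null then calls for a longer or later window, and a deficit calls for equal shaking compressed toward the same end time.

Here only females were shaken, so both groups met rested males. Female receptivity is not known to decline over this duration, and the rebound indicates that sleep need built up. The ordinary comparison is appropriate.

Each independent pair either mates or does not, making the counts binomial.

1. For each group, calculate p = pairs mating / n, where n is pairs tested.
2. Subtract the control proportion from the shaken proportion: d = p₁ − p₀.
3. Independent variances add, so SE = √[p₁(1 − p₁)/n₁ + p₀(1 − p₀)/n₀].
4. Report d ± 1.96 × SE, using a score interval if either outcome is rare.

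If this 95% interval includes zero, she can report no detectable change under this schedule.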